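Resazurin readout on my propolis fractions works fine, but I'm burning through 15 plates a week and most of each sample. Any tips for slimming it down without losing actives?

The biggest saving is to screen lightly and run replicated dilution series only on the hits. I'd make the changes in this order.

1. Screen in duplicate at the crude extract's MIC and at a quarter of it, using your most sensitive relevant strain. That fits about 20 fractions on a plate with controls. Fractions carrying the activity should usually be at least as potent as the crude. Against S. aureus, though, give flavonol-rich fractions a single twofold series from 512 to 8 µg/mL. Galangin and kaempferol, both common in propolis, can inhibit in a narrow window and allow growth above it, so two doses could miss them. This varies between labs, so check it on your strain.

2. Keep the cutoff generous. Advance anything giving about 50% inhibition at any concentration, even if higher ones fail, and retest borderline fractions at half and double the concentration. Your other strains can wait until this stage.

3. Drop to 50 µL per well, ideally in half-area plates, keeping the cell density and final resazurin concentration unchanged. At 250 µg/mL, duplicates then use only 25 µg. Incubate in a humid box to limit evaporation.

4. Pool neighbouring fractions with matching TLC or HPLC profiles. Combine only aliquots, and keep each member at its full test concentration so that a narrow active band isn't diluted away. For flavonol-rich pools, run the series by total concentration instead.

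5. Make small DMSO stocks at 100 times the test concentration and pipette from a small intermediate dilution. Leftovers in tubes and reservoirs often waste more than the assay uses. Store the rest dry, dark and frozen.

6. For hits, run six twofold dilutions in duplicate around the active concentration, saving three independent repeats for the ones you'll report.

Keep the growth, solvent, sterility and antibiotic controls, plus the crude on every plate. Include a cell-free well for each sample too, because propolis phenolics can reduce resazurin or interfere with its fluorescence, hiding or mimicking a hit.

If sample is still limiting, 384-well plates at 20 to 30 µL work well with a suitable reader and pipette. TLC bioautography is better when you mainly need to know which band to chase, as one plate covers many fractions.

Before switching, run one previously tested set the new way, including a couple of weak actives. If those still show up, you can expect to manage on roughly three to five plates a week, plus one or two if many fractions need a series.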